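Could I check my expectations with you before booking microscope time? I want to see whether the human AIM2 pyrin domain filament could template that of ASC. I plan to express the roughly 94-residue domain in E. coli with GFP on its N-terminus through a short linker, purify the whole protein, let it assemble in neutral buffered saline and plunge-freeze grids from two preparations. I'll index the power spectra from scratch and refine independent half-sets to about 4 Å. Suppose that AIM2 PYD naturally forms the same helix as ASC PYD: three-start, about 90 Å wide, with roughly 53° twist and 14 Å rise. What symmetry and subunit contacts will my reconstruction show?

Let's draw the native helix and see whether the tag fits. Three subunits every 14 Å means one per 4.7 Å of filament. At a radius of 45 Å, that gives us roughly 1,300 Å² of outer surface per subunit. Each must carry a 27 kDa GFP, over twice the pyrin domain's mass, shaped as a barrel about 30 by 40 Å. Its footprint is roughly 700 to 1,200 Å², depending on orientation, before we allow for hydration or movement.

So the GFPs might just fit, but in a crowded shell. A long linker would let them spread outwards, whereas our short one holds them against the core. How much strain would matter? Pyrin domains assemble through three small interfaces, and modest shifts at these can change the helical lattice. With the crowding repeated at every subunit, rearrangement is a likely way to relieve it.

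Indexing from scratch and refining independent half-sets won't protect us. They can establish the structure of the fusion filament correctly, and blurred GFP density would not show that the tag was harmless.

We should therefore expect a tag-altered helix, probably without the native threefold symmetry and with more rise per subunit. It may use similar type I, II and III surfaces with shifted contacts, but we cannot predict the exact parameters. That could falsely argue against ASC templating. Before booking, let's make the domain with a cleavable solubility tag such as MBP, remove the tag before assembly, and image those filaments. Under your assumption, they should show the three-start, 53°, 14 Å helix.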